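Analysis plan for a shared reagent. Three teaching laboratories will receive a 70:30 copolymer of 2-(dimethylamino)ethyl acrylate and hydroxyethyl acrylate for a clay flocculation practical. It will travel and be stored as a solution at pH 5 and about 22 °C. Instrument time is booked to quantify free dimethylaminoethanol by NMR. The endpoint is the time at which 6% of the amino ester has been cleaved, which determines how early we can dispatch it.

Rates will come directly from pH 5 samples, read frequently on day one and then daily for a week. Acidifying from pH 7.4 slows cleavage only about sixfold early and twentyfold later, far below the 250-fold that hydroxide scaling implies.

For cleaved fraction x, we will fit −ln(1 − x) with a fast slope k1 until breakpoint t1 and a slower slope k2, using upper confidence bounds. The budget B is −ln(0.94) minus the starting value. Expiry is B/k1 if B ≤ k1·t1, and otherwise t1 + (B − k1·t1)/k2.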